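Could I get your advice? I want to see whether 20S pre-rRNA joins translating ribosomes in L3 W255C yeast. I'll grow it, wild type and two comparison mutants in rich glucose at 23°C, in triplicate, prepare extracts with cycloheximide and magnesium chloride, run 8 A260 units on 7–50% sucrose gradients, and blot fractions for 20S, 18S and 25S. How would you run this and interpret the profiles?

Eight A260 units represent roughly 300 µg of RNA, or 150–200 pmol of ribosomes, a normal load for a 12 mL gradient. Even if 20S is only 1% of small-subunit RNA, each fraction should hold tens of nanograms or more, ample for blotting. Mature 18S is far more abundant and only about 200 nucleotides shorter, so 20S needs an ITS1 probe between sites D and A2.

At a few codons per second, ribosomes finish a typical message in a minute or two, faster than harvesting. Cycloheximide and rapid chilling prevent this runoff, while magnesium keeps the subunits joined.

Aggregates could put 20S in heavy fractions, but reaching even disome size would require several precursor particles to clump. In a cold, clarified extract this should be minor, and would give a smear or pellet that does not follow the polysome peaks. An extract prepared under runoff conditions without cycloheximide distinguishes the two, because translating particles move to lighter fractions while aggregates stay put.

The plan is sound. Harvest in mid-log phase with about 100 µg/mL cycloheximide, spin for roughly 2.5 hours at 39,000 rpm in an SW41 rotor at 4°C, and express each fraction's 20S as a share of its gradient total. Wild-type 20S should lie mainly near 40S. Signal at 80S alone is ambiguous, because maturing subunits form nontranslating 80S-like complexes. In W255C, 20S that follows 18S and 25S through the polysomes and shifts on runoff supports entry into translating ribosomes. The comparison mutants will show whether this is specific to W255C.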